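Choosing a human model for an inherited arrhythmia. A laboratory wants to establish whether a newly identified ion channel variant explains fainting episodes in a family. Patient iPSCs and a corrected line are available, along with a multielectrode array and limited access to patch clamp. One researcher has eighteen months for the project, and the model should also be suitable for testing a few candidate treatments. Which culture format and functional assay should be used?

Use two-dimensional cardiomyocyte monolayers on the multielectrode array, comparing patient and corrected lines and reserving patch clamp for mechanism. This is manageable for one person and allows repeated drug testing.

1. In months 1 to 5, confirm genotypes and karyotypes, establish differentiations above 80% troponin T positivity, and check that the channel is expressed.
2. In months 6 to 11, record at days 35 to 50, using at least three differentiations and six wells per condition. Measure paced field potential duration and spontaneous arrhythmias, adding a challenge that matches the family's trigger, such as 100 nM isoprenaline for exertional fainting.
3. Alongside this, patch about 15 cells per line for the affected current.
4. In months 12 to 16, test treatments blind at clinically relevant free concentrations, leaving two months for delays.

Calcium imaging is the better primary assay for an RYR2 variant, while sodium channel loss calls for conduction velocity and more patching. Engineered tissues justify their extra work if the phenotype requires greater maturity. If the current is barely present, as is common with IK1, express the channel in HEK cells.

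If the channel also acts in neurons, as KCNH2 does, isoprenaline may miss arrhythmia driven by hyperactive sympathetic nerves. Should stress-triggered fainting remain unexplained, have a collaborator fuse sympathetic organoids from each line to engineered muscle (about twelve weeks), then compare rhythm during the first 30 seconds of neuronal activation with 30 µM nicotine under 100 nM atropine.

An abnormality that disappears with correction, together with segregation in the family, would strongly support causation. Obtain the family's ECGs first, since they indicate which phenotype to seek.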